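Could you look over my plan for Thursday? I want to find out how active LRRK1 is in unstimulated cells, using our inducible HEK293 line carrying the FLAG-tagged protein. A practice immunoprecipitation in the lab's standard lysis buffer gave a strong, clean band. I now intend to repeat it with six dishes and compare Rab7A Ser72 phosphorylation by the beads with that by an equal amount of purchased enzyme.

Read the label on that standard buffer. If it contains 1% Triton X-100, substitute 0.3% CHAPS or 1% digitonin, and remove Triton from the washes. Triton lowers LRRK1 activity without reducing yield, so you could wrongly conclude that the resting kinase is nearly silent. Either substitute should bring it closer to your purchased recombinant enzyme. Support for this is still preliminary, so process two dishes in Triton and compare activity per unit of LRRK1. Keep the old buffer for blotting cellular phospho-Rab7A, because the gentler detergents roughly halve Rab7A extraction.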